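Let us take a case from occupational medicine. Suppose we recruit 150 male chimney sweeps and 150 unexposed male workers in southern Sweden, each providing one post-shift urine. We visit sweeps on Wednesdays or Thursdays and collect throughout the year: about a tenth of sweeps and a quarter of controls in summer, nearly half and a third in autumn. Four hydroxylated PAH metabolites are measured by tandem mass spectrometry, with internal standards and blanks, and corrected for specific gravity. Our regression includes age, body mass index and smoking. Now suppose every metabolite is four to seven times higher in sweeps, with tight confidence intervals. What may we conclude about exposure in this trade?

We may conclude that working sweeps absorb substantially more PAHs than unexposed workers, and that their work is by far the likeliest source. All four metabolites agree, the assay is specific, and we have allowed for urine dilution, age, body size and smoking.

We might wonder about the calendar, since the groups were not sampled evenly across seasons. But the imbalance amounts to only about 15 percentage points, moved from summer to autumn. Even if autumn levels were double summer levels for everyone, this would inflate our ratio by roughly 10 to 15 per cent, which leaves a four- to sevenfold difference essentially intact. Nor does the weekday create the contrast. These metabolites are largely cleared within a day or two, so a Wednesday or Thursday sample reflects recent shifts, which is just what we want to measure, while controls have no occupational exposure to build up.

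We therefore report four- to sevenfold higher midweek, post-shift metabolite levels in these sweeps, and we have good grounds for reducing their inhalation of soot and skin contact with it.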